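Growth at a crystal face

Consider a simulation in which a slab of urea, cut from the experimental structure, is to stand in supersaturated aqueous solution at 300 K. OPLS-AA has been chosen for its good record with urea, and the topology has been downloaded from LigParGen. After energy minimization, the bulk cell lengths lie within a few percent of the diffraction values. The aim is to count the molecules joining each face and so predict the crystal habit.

Such cell lengths come from a descent into the nearest energy minimum, without thermal motion, so even an unstable lattice can reproduce them. The model's reputation is no safeguard either. Tabulated OPLS-AA assigns charges by atom type, while LigParGen calculates them per molecule, effectively creating another force field. Expect its urea to collapse into a dense amorphous solid, leaving no face to grow. Its much stronger charges are the probable cause, although their effect has not been isolated.

Before building the slab, compare the two charge sets. Run each model as a periodic crystal of about 5 × 5 × 5 cells for at least 10 ns at 300 K and ambient pressure, scaling the axes independently. Disordered molecules that neither travel nor rotate signify an amorphous solid. Consult cohesive energy only once order is confirmed, because the collapsed solid can match the sublimation enthalpy too. Finally, check solutions up to supersaturation for excess density and sluggish diffusion. Study growth with a model that passes in both phases, for which tabulated OPLS-AA is a good candidate.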